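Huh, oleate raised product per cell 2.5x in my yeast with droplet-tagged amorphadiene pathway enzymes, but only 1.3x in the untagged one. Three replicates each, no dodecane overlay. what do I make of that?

It suggests that tagging gives a real extra benefit on oleate, about 1.9-fold beyond the untagged response, but it doesn't yet show faster synthesis. Amorphadiene is volatile, so without an overlay you're measuring what stayed behind. Extra droplets trap more, which could explain the 1.3x, and making it right at the droplet could improve capture further.

The other good candidates are that your tagged enzymes compete for limited droplet surface and oleate gives them more room, that the extra surface stabilizes them, or that clustering really improves flux. Check the absolute titers too, because a tagged strain that starts lower may just be recovering from a tagging penalty. With three replicates, test the strain by oleate interaction on log-transformed values.

Next I'd run both strains with and without oleate, each with and without 10% dodecane, using four or more independent cultures. Match any Tween in the controls, and measure overlay and pellet separately with an internal standard such as caryophyllene. Normalize to cell counts or washed dry weight, since oleate emulsions distort OD. Dodecane can soak up oleate, so load the cells first and confirm the droplets persist.

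If the extra gain disappears with the overlay, it was mostly retention. If it survives, blot for the enzymes. More protein points to stabilization or relief of crowding, while similar levels plus droplet localization by imaging support a real benefit from placement. If protein rises, try tagging one enzyme at a time, leaving the rest cytosolic. An enzyme that is more abundant when anchored alone suggests competition. Anchoring several costs yield in some pathways but not others, so compare your current strain's titer with the best single fusion.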